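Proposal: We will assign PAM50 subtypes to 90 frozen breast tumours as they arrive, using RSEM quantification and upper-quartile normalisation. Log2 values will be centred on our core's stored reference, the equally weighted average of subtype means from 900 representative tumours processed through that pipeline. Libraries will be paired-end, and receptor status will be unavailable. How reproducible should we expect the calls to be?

Review: Every call rests on one baseline, and a choice held constant can conceal uncertainty. Preferred facial weight, for instance, holds across rater groups yet shifts, for unknown reasons, between photographs and 3D models.

For PAM50, that danger arises when the baseline is the median of a random subset. Even large draws matched for oestrogen receptor status disagree on about 5% of calls, because many tumours are nearly tied between centroids. Your reference, however, already averages subtype means equally over a whole cohort, which brings that to about 1%. Your processing also matches the core's, which is the condition for reusing it on single samples. Expect highly reproducible calls, and proceed as written.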